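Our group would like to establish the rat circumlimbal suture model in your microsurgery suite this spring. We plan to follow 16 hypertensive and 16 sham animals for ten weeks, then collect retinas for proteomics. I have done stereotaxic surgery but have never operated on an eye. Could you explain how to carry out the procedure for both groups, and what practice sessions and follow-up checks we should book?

The operation is a purse-string of 8-0 nylon around one eye, taking about 20 to 30 minutes once learned. Under isoflurane, with warming, approved systemic analgesia and topical proparacaine, prepare the surface with 5% ophthalmic povidone-iodine and keep both corneas moist. Make five or six shallow subconjunctival passes about 1.5 mm behind the limbus, avoiding the major episcleral veins. The needle should stay visible through the conjunctiva. Tighten with a slipknot, check rebound tonometry, then lock the knot, trim it and apply antibiotic ointment. Expect a spike, often to around 50 to 60 mmHg, which falls substantially by the next day. Loosen the loop if the fundus blanches.

For shams, make identical passes and tie the loop very loosely, with visible gaps above the conjunctiva after the final throw. Redo any loop that lies flat, even if forceps pass under it and pressure is normal, because it can cause hypertension within three to five weeks. To avoid a retained loop, remove the thread or, if matching the response to nylon matters, leave short, disconnected segments instead.

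Book two or three half-day cadaver sessions, then a supervised live session and a pilot of four to six rats per group, followed for six weeks. Knot tension is the hardest part to learn. There is no established gap size for shams, so photograph the pilot loops and copy those whose pressure stays normal. Spread the main surgeries across four to six days, mixing groups each day, and seek approval for roughly 25% extra hypertensive animals. Include spare shams too, since even loose loops sometimes raise pressure.

Allow a week for awake tonometry training and baselines. Measure both eyes immediately after surgery, at one hour, daily for three days, then twice weekly at a fixed time, including shams. Check weight, corneal clarity, bleeding and suture position, and involve the vet for ulcers, persistent pain or sustained extreme pressure. Set inclusion criteria beforehand, such as a sustained rise of at least 5 mmHg over the fellow eye for hypertensive rats and at least 80% of readings below 20 mmHg, without an upward trend, for shams. Book OCT at baseline and week ten if available.

At collection, perfuse with cold PBS to reduce blood proteins, snap-freeze the retinas promptly in randomised order, and fix the optic nerves to confirm injury.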